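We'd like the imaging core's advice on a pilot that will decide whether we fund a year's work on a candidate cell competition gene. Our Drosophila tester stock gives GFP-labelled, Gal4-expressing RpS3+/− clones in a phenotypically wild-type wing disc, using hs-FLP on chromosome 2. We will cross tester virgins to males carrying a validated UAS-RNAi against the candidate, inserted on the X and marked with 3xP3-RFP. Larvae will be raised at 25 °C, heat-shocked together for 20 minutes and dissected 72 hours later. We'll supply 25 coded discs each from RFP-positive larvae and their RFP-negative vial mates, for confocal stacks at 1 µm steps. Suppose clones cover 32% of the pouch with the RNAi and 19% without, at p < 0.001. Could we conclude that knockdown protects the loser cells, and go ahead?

A rise from 19% to 32% is what I'd hope to see if knockdown protected losers, so I need to know what else separates these groups. Vial mates share food, crowding, temperature and heat shock. Coding the discs guards against biased scoring, and 1 µm steps are ample for clone area. The 3xP3 marker is expressed mainly in the eyes and nervous system, so it shouldn't interfere with GFP measurements in the pouch.

How does a larva come to be RFP-positive, though? Its father has the RNAi on his only X. If it receives that X, it is a daughter, and if it receives his Y, it is a son. Apart from rare nondisjunction, every RNAi disc will be female and every control disc male. The comparison changes sex and knockdown together.

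Could that matter to a loser clone? Having hs-FLP on chromosome 2 removes the obvious worry about X-linked recombinase dosage. But a clone in a female still spends 72 hours in a tissue with different growth regulation, size and developmental timing, and its survival depends on how it fares against its neighbours. Expressing coverage as a percentage corrects for pouch size, but not for a difference in clone growth or elimination. I can't say that sex would produce 13 percentage points, or even in which direction it would act, but nothing in this design excludes it. The small p value only establishes that the groups differ, and validation of the RNAi only establishes that it hits its target.

Can I rescue the comparison by sexing these larvae or adding discs? No, because there are no control females or RNAi males to find. The missing group has to come from another cross, which costs a few weeks against a year's funding.

I'm certain of the confounding, although the protection may well be real, so I would not go ahead on this result. I'd run the pilot with a parallel cross of the same tester virgins to males carrying a neutral RNAi at the same X site in a matched background, rear and heat-shock both crosses alike, and base the funding decision on coded discs from RFP-positive females of each.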